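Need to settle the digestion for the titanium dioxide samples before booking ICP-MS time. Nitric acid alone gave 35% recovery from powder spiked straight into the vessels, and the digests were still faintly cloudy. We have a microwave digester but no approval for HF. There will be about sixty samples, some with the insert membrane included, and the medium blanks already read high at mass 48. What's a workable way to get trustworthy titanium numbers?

Switch to sulfuric plus nitric acid, since the cloudiness is almost certainly undissolved TiO2. Try 4 mL sulfuric and 2 mL nitric at 220 °C for 45 minutes, within your vessel limits. Predigest membranes in nitric first to limit charring, and keep a few percent acid after dilution.

- Mass 48 suffers from calcium and sulfur oxide, which this digest will worsen. Book a triple quadrupole with oxygen or ammonia mass shift if possible.
- On a single quadrupole, compare 47 and 49 in helium mode with matrix-matched standards, since phosphorus and sulfur still interfere.
- If concentrations allow, ICP-OES at 336.1 nm avoids these overlaps.

Before running all sixty, test triplicate blanks and powder spikes with medium and membrane, aiming for clear digests and 90 to 110% recovery. If that fails, use potassium pyrosulfate fusion or outsource HF digestion.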